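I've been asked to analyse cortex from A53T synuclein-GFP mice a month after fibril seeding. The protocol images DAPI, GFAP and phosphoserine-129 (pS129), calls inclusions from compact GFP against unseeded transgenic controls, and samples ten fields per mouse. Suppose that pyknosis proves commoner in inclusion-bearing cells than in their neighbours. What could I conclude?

I'm scoring death among cells found by a signal, which goes wrong if dying switches that signal off. Cells killed by a fluorescent reporter virus can go dark, for instance, and be counted as uninfected. In these mice, the equivalent trap is requiring pS129, since the few inclusions without it often belong to pyknotic cells.

But pS129 selects nothing in this protocol. Inclusions are called from GFP, which in this line corresponds to fibrils and reveals those pS129-negative cases too.

I can take the result at face value, as an association between inclusions and cell death. I'll run the protocol as written, calculate both pyknotic fractions for each mouse, and tabulate the hosts by pS129 status and by whether they are astrocytes.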